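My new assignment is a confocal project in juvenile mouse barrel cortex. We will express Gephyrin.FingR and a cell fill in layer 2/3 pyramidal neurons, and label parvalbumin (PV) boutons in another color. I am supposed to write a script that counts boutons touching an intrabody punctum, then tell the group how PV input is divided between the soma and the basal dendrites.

What would that script throw away? With this intrabody and confocal imaging in juveniles, over half of the PV boutons beside a soma lack a gephyrin punctum, on average. On pyramidal somata those tend to be the smaller ones, so I'd also be selecting for size. Boutons aimed at neighboring cells and intrabody failure don't account for all of them. Nor can I just double the count, since coverage varies widely between somata.

In ultrathin sections, dendrites lose less than somata, which depresses the ratio. I need to measure that imbalance on our confocal. I'll co-stain PV, VGAT, gephyrin and GABA-A receptor α1, select about 100 PV/VGAT contacts per compartment with both postsynaptic channels off, and then score each marker's absences. Shifted channels will give me the chance level.

If gephyrin is uneven, my first try will be α1 within a 3D edge-to-edge gap of under 0.15 µm, though it may have blind spots too. Since touching doesn't prove a synapse, the script will output both total and receptor-confirmed contacts, with gephyrin stored only as an annotation.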